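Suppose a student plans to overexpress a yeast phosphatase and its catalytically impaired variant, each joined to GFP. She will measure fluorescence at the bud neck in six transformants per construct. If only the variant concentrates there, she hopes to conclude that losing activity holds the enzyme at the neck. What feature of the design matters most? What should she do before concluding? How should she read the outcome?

**What matters most?** All transformants share GFP. An overproduced mutant's location can change with its tag while the wild type's stays put. This is known from one Tetrahymena kinase, so yeast needs checking.

**What should she do?** She should remake both fusions with an unrelated monomeric label, change nothing else, confirm wild-type activity and compare all four at similar expression.

**How should she read it?** Disagreement would not reveal which label is right, and staining the untagged variant would be worth trying. She should claim neck accumulation only if both labels show it.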